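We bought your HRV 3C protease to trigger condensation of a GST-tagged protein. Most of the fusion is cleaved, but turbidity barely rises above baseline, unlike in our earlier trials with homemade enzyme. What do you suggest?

The first thing to suspect is carryover from the enzyme's storage buffer. Commercial proteases often come in glycerol and salt, which can suppress condensation, particularly if you add a larger volume than before. Check the formulation on the product sheet, then compare three reactions using the same protein stock: homemade enzyme, purchased enzyme, and homemade enzyme plus an equivalent volume of that storage buffer. If the buffer suppresses turbidity, desalt the protease into your assay buffer just before use, or add less and digest longer.

Next, consider cleavage rate. Near the threshold, "most" may not release enough protein, and residual fusion can help keep the product soluble. Compare both digests by gel at 10, 30 and 60 minutes, and use more desalted enzyme if ours lags. Look under the microscope too, because slowly forming droplets can settle and give little turbidity.

Finally, the homemade preparation may have promoted turbidity through nucleic acid contamination or its own precipitation. Check its A260/A280 ratio, which should be near 0.6, and run an enzyme-only control.

If the difference persists, cleave completely under conditions that keep your protein soluble, often high salt, then trigger condensation by dilution. Should cleavage itself remain slow, send us the lot number, buffer composition and gel image.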